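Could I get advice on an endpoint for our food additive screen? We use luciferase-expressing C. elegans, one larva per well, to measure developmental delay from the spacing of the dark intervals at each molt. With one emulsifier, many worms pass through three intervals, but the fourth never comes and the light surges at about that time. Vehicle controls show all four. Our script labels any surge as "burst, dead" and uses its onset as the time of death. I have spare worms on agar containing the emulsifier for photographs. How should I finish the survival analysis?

Your script's label needs validating before it goes into a survival curve. When a surge takes the place of a dark interval, the worm may have entered the molt and failed to shed the cuticle lining its pharynx. It need not have burst or died at that moment. This has anatomical support only from endpoint imaging of a timing mutant, and nobody has established why the light increases, so treat it as a possibility to test with your additive.

First, rename the event "surge, cause unassigned." Distinguish surges that replace an interval from those following a completed one. Keep separate groups for normal traces, quiet cessation of molting, and partial intervals, which may be abnormal molts. Number the intervals worm by worm, since treatment delays make the control clock misleading.

Next comes the decisive work. Repeat the exposure, halt the reader after the surges, and pipette each worm onto a slide labeled with its well. Include treated worms with normal traces and vehicle controls. Leave the spare agar animals out of this diagnosis, because shedding can fail in liquid while proceeding normally on plates.

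Use differential interference contrast to photograph each head and vulva. Old cuticle still joined to the mouth plug, with or without a partly dragged-out pharynx, identifies failed shedding. Internal tissue spilling from the vulva identifies bursting. Advanced embryos in the uterus suggest that the worm outlived the surge, although their retention could simply reflect starvation.

Then rescore. A confirmed shedding failure gets three completed molts and a fourth attempted, with no death time inferred from the surge. A confirmed burst gets a minimum molt count. If you need the full count for those animals, suppress vulva formation with cdk-1 RNAi and run an empty-vector control alongside.

Finally, report the two outcomes separately, specifying the dose and the liquid culture conditions.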